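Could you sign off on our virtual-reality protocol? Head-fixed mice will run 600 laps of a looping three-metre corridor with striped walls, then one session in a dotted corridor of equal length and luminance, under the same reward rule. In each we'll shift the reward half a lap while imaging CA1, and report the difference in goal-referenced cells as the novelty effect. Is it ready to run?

Reply: Screen light leaking into the detector is a common worry, but equal luminance should keep it from favouring either corridor.

I would look instead at the fact that nobody meets the test condition without going through the reference condition first. Such a contrast contains everything carried over from that experience, along with the difference you intended.

For you, the dots are both novel and second, so your novelty estimate may be too large. On tactile belts, CA1 can become mainly goal-referenced in a second environment and stay that way after equivalent training. That evidence is limited, and results are mixed between labs. In virtual reality the rise may be only a few percentage points, with spatial coding preserved, and nobody knows why. Even a small rise has both possible explanations, though.

Before starting, extend the protocol to check. Give half the mice dots first, and complete each baseline before displaying the other corridor. Keep the first-exposure test, continue with a fixed reward until the second corridor also has 600 laps, and test again. Run a control group through the same reward shifts in its original corridor. Use the word novelty if the increase subsides with training. If it remains above the controls, describe it as a second-environment effect.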